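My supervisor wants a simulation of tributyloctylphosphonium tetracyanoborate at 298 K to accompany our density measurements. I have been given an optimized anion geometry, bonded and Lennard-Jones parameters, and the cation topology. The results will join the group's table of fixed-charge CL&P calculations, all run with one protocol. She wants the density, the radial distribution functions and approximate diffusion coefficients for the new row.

This anion makes me pause over the charges. In a Drude-polarizable model, tetracyanoborate with CHELPG charges can aggregate and slow the whole liquid severalfold. The explanation is unsettled, but induced dipoles may magnify errors in the poorly determined charges of the interior atoms. That is when atomic dipole moment corrected Hirshfeld charges are called for.

This job uses fixed charges throughout. There are no induced dipoles, and CHELPG gives reasonable results under those conditions, so the ordinary procedure applies.

1. I will confirm that the supplied geometry is a minimum and fit CHELPG charges at the level of theory used for the other entries.
2. I will average the four carbons and the four nitrogens, then verify that the anion sums to −1.
3. I will assemble the topology with the supplied Lennard-Jones parameters intact. Reducing well depths compensates for explicit induction, which this model lacks.
4. I will pack a neutral box of the group's usual size, minimize it, and equilibrate at 298 K and 1 bar until the density stops drifting.
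5. I will average the density and compare it with our measured value.
6. I will run production at that mean density and compute cation–anion, cation–cation and anion–anion radial distribution functions.
7. I will calculate mean squared displacements from unwrapped centre-of-mass positions, check that they have become linear, and divide the slopes by six. Independent repeats will supply the error bars.

In the table I will label diffusion as approximate, since nonpolarizable ionic liquids with full charges generally move too slowly. I will also record that the topology was checked for fixed-charge use only. Anyone who later adds Drudes will need to revisit the anion, but today's calculation can go ahead as planned.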